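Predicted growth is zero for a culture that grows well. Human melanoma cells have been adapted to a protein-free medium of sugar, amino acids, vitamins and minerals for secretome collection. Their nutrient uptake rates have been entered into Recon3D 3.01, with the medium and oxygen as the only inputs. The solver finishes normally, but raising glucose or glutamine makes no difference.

The likely cause is that phospholipid synthesis needs generic acyl groups that the network cannot make. Do not reopen the triglyceride sink, which masks the fault with nonexistent nutrients. Add these cytosolic reactions, treating the proportions as provisional:

- palmitoyl-CoA + stearoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

If growth stays at zero, try a temporary demand on each donor, starting with the octadecadienoyl isomer, since humans cannot synthesise linoleate. Accept the fix only if shutting all uptake abolishes ATP and carbon production.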